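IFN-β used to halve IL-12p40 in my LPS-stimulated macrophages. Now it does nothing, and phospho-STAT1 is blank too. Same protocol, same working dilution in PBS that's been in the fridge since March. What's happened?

Your IFN-β has most likely lost its activity. Dilute interferon in plain PBS sticks to the tube and deteriorates in the fridge, which would explain losing both readouts.

Thaw an untouched aliquot or buy a new vial. Compare old and fresh at your usual dose, alongside untreated cells, and blot for phospho-STAT1 (Tyr701) and total STAT1 after 30 minutes. If only the fresh material works, you have your answer.

If both are blank, try IFN-γ. A signal there points to the IFN-β stock or its receptor, so try another lot and earlier cells. No signal suggests the antibody or phosphatase inhibitors.

From now on, store concentrated, single-use aliquots at −80°C in low-binding tubes with 0.1% low-endotoxin BSA, and dilute into medium on the day.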